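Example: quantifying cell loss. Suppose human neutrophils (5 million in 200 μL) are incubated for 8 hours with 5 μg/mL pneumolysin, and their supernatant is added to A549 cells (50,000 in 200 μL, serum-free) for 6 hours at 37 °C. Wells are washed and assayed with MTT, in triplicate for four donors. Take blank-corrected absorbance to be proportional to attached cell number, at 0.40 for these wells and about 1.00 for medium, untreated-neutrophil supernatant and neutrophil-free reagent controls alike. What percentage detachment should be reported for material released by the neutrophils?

A supernatant transfer experiment relies on the stimulus having no effect of its own on the recipient cells. That deserves a look here, because pneumolysin attacks cholesterol-containing membranes, including those of A549 cells, and serum-free medium offers little protection. Carried-over toxin could therefore mimic a neutrophil product.

Your neutrophil-free reagent control addresses this, taking it to be the same pneumolysin preparation carried through the same incubation and transfer. To explain the result, toxin alone would have to lower absorbance towards 0.40, yet that control reads about 1.00. It is also likely to contain at least as much free toxin as the test supernatant, since five million neutrophils provide abundant membrane to bind it. Direct carryover is therefore an unlikely explanation.

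MTT also relies on similar metabolic activity per cell, so injured but attached cells could ordinarily be counted as lost. You have specified that absorbance is proportional to attached cell number, which settles that for this calculation, and washing removes floating cells and most soluble material that might interfere.

Report 100 × (1 − 0.40/1.00), or about 60% detachment, attributable to material released by pneumolysin-treated neutrophils. Untreated-neutrophil supernatant and the reagent control both give about 0%, so nothing further needs subtracting. Calculate the value for each donor from its triplicate mean and report the mean and spread of the four. The figure does not distinguish active secretion from release through neutrophil lysis.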